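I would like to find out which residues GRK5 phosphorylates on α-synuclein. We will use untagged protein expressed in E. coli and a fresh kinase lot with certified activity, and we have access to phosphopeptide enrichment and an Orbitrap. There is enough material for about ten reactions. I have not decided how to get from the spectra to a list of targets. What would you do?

An inactive enzyme is the usual fear, but a fresh, certified lot makes that unlikely. The harder part is that you want to know what caused a modification, while your instrument reports only its presence. Whenever detection is sensitive enough to catch traces, things that the treatment never produced can pass every quality filter.

Your substrate may supply such traces. α-Synuclein from bacteria can show well-localised phosphosites after incubation with ATP alone, in some runs and not others. The source is uncertain, with the host, co-purifying kinases and carryover all possible. Selecting by score could therefore hand GRK5 targets that it never touched. Some laboratories see this and others do not, so find out for your preparation.

Spend at least six reactions as follows:

- Incubate one substrate batch with ATP, three times with GRK5 and three times without.
- Spike in β-casein, then digest, enrich, measure and search all samples alike, injecting controls first.
- Count detections per site, and extract normalised peak areas from every run.

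Accept a site only when it is reproducibly higher with GRK5, judged against the variation between replicates. Leave unchanged sites unattributed, and print the control results beside each entry.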